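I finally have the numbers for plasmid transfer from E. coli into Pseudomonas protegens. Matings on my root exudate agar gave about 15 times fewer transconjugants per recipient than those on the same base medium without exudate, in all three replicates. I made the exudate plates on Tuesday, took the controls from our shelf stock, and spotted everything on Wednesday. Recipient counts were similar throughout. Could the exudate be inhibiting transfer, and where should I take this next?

It could, but I'd first suspect plate moisture. Your exudate plates were a day old and probably wetter than the shelf stock, which can reduce the cell contact needed for transfer. All three replicates share that difference.

1. Pour both media together from one batch of base, match their pH, and dry them until spots soak in equally fast. Repeat with shelf plates alongside. If the gap between the matched plates disappears, plate preparation was responsible.
2. Count donors as well, since exudate could harm E. coli directly or boost antimicrobial production by P. protegens. If donors fall, try a shorter mating.
3. If the gap persists with healthy donors, run an exudate dilution series against a plant-free collection blank and a carbon-matched control, to separate specific inhibition from a nutritional effect.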